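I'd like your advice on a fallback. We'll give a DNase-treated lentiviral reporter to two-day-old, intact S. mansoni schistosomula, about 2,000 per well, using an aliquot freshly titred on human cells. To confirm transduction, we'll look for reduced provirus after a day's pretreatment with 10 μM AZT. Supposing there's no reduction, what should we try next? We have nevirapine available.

You might suspect dead vector, but the fresh titre answers that.

Both your test and your fallback require a small molecule to function within an intact body. When such a test fails, changing the molecule helps only if the obstacle was peculiar to the first one. A barrier to entry, or a pump, could defeat both.

Nevirapine is tempting because, unlike AZT, it needn't be phosphorylated. Yet a second flat result might convince you to abandon a method that works. And flat is what to expect: in schistosomula, 10–50 μM nevirapine also leaves provirus at roughly untreated levels, although sequencing supports integration. The evidence is narrow, and the delivery explanations remain untested.

Spend your next larvae on active vector versus the same dose inactivated at 65°C for two hours. Measure early and late cDNA at 24–48 hours, when the inactivated group should show almost none. Then sequence the active group's DNA for vector ends joined to at least 30 uniquely mapped host bases, noting those joined directly at the terminal CA. If heating removes the signal and authentic junctions are there, proceed without hunting for another inhibitor.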